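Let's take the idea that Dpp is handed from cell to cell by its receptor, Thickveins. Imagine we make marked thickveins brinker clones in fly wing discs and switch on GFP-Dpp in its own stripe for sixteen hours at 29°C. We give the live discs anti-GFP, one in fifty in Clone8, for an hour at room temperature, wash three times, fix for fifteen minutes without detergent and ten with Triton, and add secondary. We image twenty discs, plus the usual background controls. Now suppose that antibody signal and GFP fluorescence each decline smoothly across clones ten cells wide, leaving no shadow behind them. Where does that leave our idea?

Our discs spend an hour alive with antibody at room temperature, when both endocytosis and Dpp movement continue. Some antibody will be internalized, and the Triton lets the secondary reach it, so we cannot call that signal strictly extracellular. Could the incubation also have hidden a shadow?

If Thickveins carried Dpp, ten cells without it would interrupt the relay throughout our sixteen hours of expression, leaving the clone interior and the tissue just behind it depleted. Selective labelling could not conceal that, because direct GFP fluorescence does not depend on which molecules the antibody reaches, and it gives us the same profile. Redistribution would have to carry enough Dpp into and across each clone in that last hour to rebuild a smooth gradient. Bound antibody should, if anything, slow the ligand, and such filling would itself require movement without Thickveins. The staining does not explain our result.

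We can therefore take the profiles at face value. Removing brinker lets the receptor-deficient cells remain in the epithelium, and the clones are wide enough for a block to be obvious, yet Dpp enters them, crosses them and continues beyond. Our idea fails as the main mechanism of spread: Thickveins is needed to respond to Dpp, but cells do not need it to pass Dpp along. We should now favour a route independent of this receptor, most plausibly extracellular diffusion hindered by binding to glypicans.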